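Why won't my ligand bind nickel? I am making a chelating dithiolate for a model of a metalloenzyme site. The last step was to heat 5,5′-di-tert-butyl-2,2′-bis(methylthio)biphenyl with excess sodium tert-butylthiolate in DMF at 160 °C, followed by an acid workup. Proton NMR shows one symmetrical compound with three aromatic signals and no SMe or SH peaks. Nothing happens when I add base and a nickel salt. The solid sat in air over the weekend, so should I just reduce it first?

The usual move is to blame the disulfide and add borohydride, but that assumes your compound still has two sulfurs. Your conditions can remove one from a 2,2′-bis(methylthio)biaryl and produce a dibenzothiophene. That would fit the spectrum you describe, and it cannot form a dithiolate chelate.

Settle the formula first by high-resolution mass spectrometry with a soft source. The calculated neutral masses are 330.148 for your dithiol, 328.132 for the disulfide, and 296.160 for the dibenzothiophene. Back this up with sulfur analysis if the light ion could be a fragment.

You can get a hint today from the aromatic signal that has only a small meta coupling. If it has moved downfield to around δ 8 or beyond, suspect the bay protons of the flat, fused ring system. A comparable twisted dithiol or disulfide should appear further upfield. Borohydride should reduce a disulfide but leave a dibenzothiophene unchanged.

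If a sulfur is gone, start again with a shorter or cooler demethylation and follow it by mass. Precedent is thin, and no safe temperature has been established.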